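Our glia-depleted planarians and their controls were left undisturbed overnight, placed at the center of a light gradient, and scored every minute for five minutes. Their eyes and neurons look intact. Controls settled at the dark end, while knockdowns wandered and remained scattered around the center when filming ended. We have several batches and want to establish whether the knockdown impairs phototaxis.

Compare the groups directly using the recordings you have. A worm's position is its starting point M, plus directed movement, plus random wandering. Wandering averages toward zero, so a group's mean minus M estimates its directed movement. With darker positions scored higher, M cancels between groups:

Difference in directed movement = knockdown mean − control mean.

A negative difference indicates impairment. Estimate it with a confidence interval, accounting for batch and repeated scoring, and include every worm. Also test each group against M with Bonferroni-corrected one-sample t-tests, leaving out time zero, when position was fixed by you.

This difference can understate a defect when rested glia-depleted worms reach the dark almost as well as controls. In that case, testing before and after about 20 minutes of shaking under light can expose it. Your knockdowns already fail after a night's rest, so that challenge would add little.

Finish by examining speed and heading to tell a motor problem from an orientation problem, and confirm depletion in the tested animals. Report an effect of the knockdown, since its target may also act in other tissues.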